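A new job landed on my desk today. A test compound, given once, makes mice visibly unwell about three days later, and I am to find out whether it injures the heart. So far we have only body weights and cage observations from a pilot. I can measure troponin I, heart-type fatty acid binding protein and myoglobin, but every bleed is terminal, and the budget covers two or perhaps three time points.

My instinct is to sample at peak exposure and again when the mice get sick. But these proteins report recent leakage. If cells start leaking after several hours and stop a day or two later, both samples will read normal despite lasting damage.

So I will use the cage records to mark out how long the animals appear healthy, and search there. My two main times will be about 24 and 48 hours, with the first brought forward if it comes close to the earliest signs. A third group would go at 6–8 hours. Experience elsewhere is mixed on whether the rise ends around 36 hours or outlasts 48, so I should verify its length in our model when mice can be spared.

Every time point gets its own vehicle group, with the same venous collection. I will look for the markers to agree, trusting troponin most for its cardiac specificity. Ordinary sections may look clean despite injury, so I will also fix tissue in glutaraldehyde for electron microscopy. Any negative conclusion will name the hours sampled.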